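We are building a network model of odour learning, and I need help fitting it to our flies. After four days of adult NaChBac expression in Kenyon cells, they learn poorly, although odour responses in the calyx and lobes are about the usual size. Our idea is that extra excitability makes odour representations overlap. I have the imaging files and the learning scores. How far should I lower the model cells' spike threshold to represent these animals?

Lowering the threshold could reproduce your learning scores with a change of the wrong sign. After four days of NaChBac, Kenyon cells can be almost unable to spike while dendritic and axonal calcium looks ordinary. Local compensation is the likely explanation, though it is unproven.

Get the model's input–output curve from recordings instead. On day four, patch roughly ten somata in vivo, and as many from equally induced flies lacking NaChBac. Hold near −60 mV and inject −40 to +100 pA in 10 pA increments, for one second each, widening the range if controls fire unreliably. Verify the small, narrow spikes by eye, and keep plateaus exceeding 100 ms out of the count. Check that input resistance is comparable, then fit the model to spike rate against current.

If nobody can patch, image the cell bodies and average odour ΔF/F with silent cells included. That indicates the direction of change, but supplies no threshold.

Should firing prove reduced, model a loss of spiking. Testing your overlap idea would then need another activator, checked by the same recordings.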